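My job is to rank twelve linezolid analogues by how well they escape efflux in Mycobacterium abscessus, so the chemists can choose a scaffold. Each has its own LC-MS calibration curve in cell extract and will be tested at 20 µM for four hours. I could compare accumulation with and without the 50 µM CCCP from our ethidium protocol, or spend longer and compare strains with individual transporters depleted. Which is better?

Unequal ionisation is the obvious worry, but the separate calibration curves cover that.

What bothers me is that the quick route awards top marks for not responding to an inhibitor proven on something else. In any such ranking, a compound that escapes the process looks identical to one for which the inhibitor fails to reveal it.

Here an analogue unmoved by CCCP would be declared free of efflux, and the chemists might commit to a scaffold that is readily exported. The parent drug itself could win: a dose that raises ethidium can leave linezolid unchanged, although genetics implicates an MmpL transporter, from a proton-driven family. The explanation is unknown, so I can't predict which analogues will follow suit.

I'll take the slower route. I'll deplete candidates from several families by CRISPR interference for 18–24 hours, include a non-targeting guide, and fix half of each culture for an hour in 4% paraformaldehyde. Each analogue gets two depleted-to-undepleted ratios, live and fixed. An increase only in live cells suggests export, which active protein should reverse and an equally expressed inactive mutant should not. Analogues with ratios near one go forward only provisionally, since redundant pumps can mask a single knockdown.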